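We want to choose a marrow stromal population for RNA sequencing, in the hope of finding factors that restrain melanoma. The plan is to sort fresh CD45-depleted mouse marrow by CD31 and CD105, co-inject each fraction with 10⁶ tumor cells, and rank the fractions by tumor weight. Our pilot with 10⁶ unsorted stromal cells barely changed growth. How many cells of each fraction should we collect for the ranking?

Most people would collect several million per mouse to strengthen the weak signal. That assumes suppression increases with dose.

Let r be stromal cells divided by tumor cells, and W(r) the mean tumor weight. Suppression is S(r) = 1 − W(r)/W(0). Weight records the net influence of a mixture, whose subpopulations might offset one another at high doses, although that explanation is unproven. Nothing requires S to rise with r. It can be substantial at 0.1, small at 1, and about zero at 2.

It follows that a weak S(1) cannot exclude a strong S(0.1), and that ranking fractions at a high dose could send the wrong cells for sequencing. Lower the stroma first, to 0.1 × 10⁶ = 10⁵ cells. Cutting tumor cells would increase r.

Because reports from other laboratories are mixed, check unsorted cells at ratios of 0, 0.1, 1, and 2, and confirm the best independently. Then compare fractions at that working dose, provisionally budgeting 10⁵ cells per mouse plus handling losses. Cells lacking both markers are the leading candidates.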